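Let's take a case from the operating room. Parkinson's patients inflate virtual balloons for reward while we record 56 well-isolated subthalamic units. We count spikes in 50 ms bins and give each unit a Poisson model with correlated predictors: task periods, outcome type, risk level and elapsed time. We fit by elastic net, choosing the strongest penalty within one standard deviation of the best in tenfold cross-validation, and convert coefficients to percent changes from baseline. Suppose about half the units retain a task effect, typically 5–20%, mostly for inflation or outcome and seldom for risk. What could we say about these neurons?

Let's start with what these tools were built for. Poisson regression describes independent counts, and ordinary cross-validation assumes that held-out observations are fresh samples from a stable process. Elastic net was designed for correlated predictors, so that part suits us. Parkinsonian subthalamic neurons, however, burst, oscillate and drift.

Could we be fitting chance fluctuations? A predictor survives only at a penalty that predicts held-out spikes well, and our conservative rule usually leaves a pure-noise unit with just its intercept. We might admit a few false positives, but roughly 28 of 56 would require that safeguard to fail routinely.

Dependence between bins could weaken it if neighbors land in different folds. But beta cycles and most bursts are brief relative to task periods and tend to average out over repeated trials, while elapsed time absorbs gradual drift. We would need substantial slower fluctuations lining up with task events in many units. That could explain some marginal cases, which holding out whole trials would expose, but is unlikely to explain the overall concentration on inflation and outcome.

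Could the penalty hide risk coding? It could drop a weak effect that overlaps with inflation, but a strong, independent one should survive.

We can therefore say that about half of these sampled neurons are modestly modulated by the task, mainly during inflation and outcome, while risk level seldom adds predictive information. The 5–20% changes are shrunken estimates and probably somewhat understate the modulation, and weak risk coding remains possible.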